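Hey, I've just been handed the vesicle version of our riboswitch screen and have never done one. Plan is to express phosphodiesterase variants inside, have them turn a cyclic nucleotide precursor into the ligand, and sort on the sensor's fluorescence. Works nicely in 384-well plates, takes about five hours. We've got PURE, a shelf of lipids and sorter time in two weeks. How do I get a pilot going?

Start with an active enzyme and a catalytically dead mutant, and find out whether you can distinguish them at one gene per vesicle. That is the main hurdle, because single-copy expression is much weaker and noisier than a plate reaction.

1. In the first two days, confirm the assay in PURE with about 200 mM sucrose, titrating enzyme DNA down to 10 to 50 pM. Keep the sensor at its working concentration.
2. Make vesicles by emulsion transfer. Disperse POPC at about 0.5 mg/mL in mineral oil, removing all chloroform. Vortex 20 µL of reaction into 400 µL of this, layer over outer solution, and spin at about 9,000 g for 20 minutes at 4 °C. Collect the pellet with a fresh tip. Make a second batch with 30 mol% cholesterol to tighten lipid packing, since nucleotides may leak despite their charge.
3. Include the precursor and a spectrally distinct fluorescent dextran volume marker inside. Keep everything cold until encapsulated.
4. Use PURE's salts and small molecules outside, with glucose replacing sucrose, and match osmolality within about 20 mOsm/kg.
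5. Compare active, dead, no-precursor and ligand-loaded vesicles at your plate temperature after 2, 5 and 8 hours. Try 1 nM enzyme DNA first, then 10 pM, which averages 0.4 copies per 5 µm vesicle.
6. Early in week two, incubate separately prepared, differently labelled active and dead vesicles alone and mixed 1:1. If the dead ones brighten more in the mixture, suspect ligand transfer or fusion. Your vesicles may not need cholesterol, so test both membranes and keep whichever separates active from dead best. If transfer persists, dilute the suspension or shorten the incubation.
7. For the sort, encapsulate a 1:100 mix of active and dead DNA. Use a 100 µm nozzle, gate on signal relative to volume, and collect the top 0.5 to 1%. Tenfold enrichment by allele-specific qPCR would be a good start.

If ligand-loaded vesicles stay dark, troubleshoot encapsulation, leakage and the sensor. If only single-copy vesicles fail, try beads carrying clonally amplified DNA. Rehearse DNA recovery from about 1,000 vesicles beforehand, so a failed PCR doesn't waste your slot.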